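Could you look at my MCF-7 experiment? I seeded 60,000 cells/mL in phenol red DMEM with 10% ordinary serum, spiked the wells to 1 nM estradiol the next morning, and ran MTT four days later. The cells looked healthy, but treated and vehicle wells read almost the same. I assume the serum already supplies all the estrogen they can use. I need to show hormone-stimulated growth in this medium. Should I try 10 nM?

Keep 1 nM and change the medium instead. Your serum contributes only picomolar estradiol, so saturation is unlikely. These cells secrete factors that accumulate and blunt the hormone response, and higher doses, re-dosing or topping up leave those factors in place.

Seed about 10,000 cells/mL. After overnight attachment, remove all the medium and add fresh, warm medium already containing estradiol or matched vehicle. Repeat every 24 hours in every well. The evidence comes from one laboratory, so run unchanged wells alongside, compare each treatment with its own vehicle, and confirm by counting.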